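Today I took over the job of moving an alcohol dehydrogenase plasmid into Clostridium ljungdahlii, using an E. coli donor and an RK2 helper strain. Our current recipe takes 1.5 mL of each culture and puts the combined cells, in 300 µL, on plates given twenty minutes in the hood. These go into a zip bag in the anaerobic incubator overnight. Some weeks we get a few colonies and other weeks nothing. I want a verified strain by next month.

My first impulse is to set up more of the same matings, but each would be just as wet. Twenty minutes dries only the surface, and the bag holds in the remaining water. Agar dried for days probably soaks up the suspension and holds the cells together. We also use far too few recipients for an event that happens about twice per million cells. Here is my plan.

1. Most importantly, I will dry rich, antibiotic-free 1.5% agar plates, unsealed and inverted, at 37 °C for one to two days. Two weeks of ageing would also do. They must be anaerobic before use.
2. For each mating I will harvest 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. My targets in OD600 × mL are 4.5–12, 2–20 and 5, respectively, which are working values rather than optima.
3. I will give the E. coli a last wash in anaerobic medium and resuspend them in about 100 µL. I will loosen the recipient pellet in its own residual liquid and combine everything, staying near 100 µL.
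4. I will spread this and incubate it anaerobically at 37 °C for 12–20 hours, with no bag. It has to dry completely.
5. I will scrape the cells into 2–3 mL of medium and embed them in selective medium with 1.5% low-melting agarose at about 37 °C, because new transconjugants can struggle on surfaces. Colonies should take three to seven days.
6. I will recover the plasmid into E. coli and check it by digestion.

The evidence for drying is narrow, so I will divide one mixture between fresh and dried plates at two volumes, with equal cell numbers, in triplicate, and adopt whichever gives most transconjugants per recipient. If yields remain poor, I will check the replicon, favouring pCB102 over pIM13. Donor Dam and Dcm methylation seems to matter little in this species.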